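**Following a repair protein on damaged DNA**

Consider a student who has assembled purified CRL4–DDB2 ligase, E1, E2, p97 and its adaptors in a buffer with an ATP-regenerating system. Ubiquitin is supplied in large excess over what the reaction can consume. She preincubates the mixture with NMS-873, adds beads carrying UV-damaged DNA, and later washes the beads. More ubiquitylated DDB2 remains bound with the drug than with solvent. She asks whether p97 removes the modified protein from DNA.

Keep the preincubation and read the result as evidence for p97-dependent extraction. To quantify it, collect beads and supernatant at several times and blot both for DDB2. For the modified species, calculate the fraction released as supernatant signal divided by the sum of supernatant and bead signals, correcting for the proportions loaded. Compare drug, solvent and a reaction lacking p97. Inhibition should move release toward the level seen without the enzyme.

The same order of addition can mislead in living cells. There, prior inhibition of p97 or the proteasome can blunt a stimulus-induced wave of ubiquitylation, probably because existing conjugates hold most of the available ubiquitin. A protein may then build up on chromatin with less modification than usual. The student's mixture contains more ubiquitin than it can use, so that shortage cannot develop.

Reports of the cellular effect are mixed, and anyone moving this assay into cells should check induced ubiquitylation with and without pretreatment. The purified reaction needs no redesign.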